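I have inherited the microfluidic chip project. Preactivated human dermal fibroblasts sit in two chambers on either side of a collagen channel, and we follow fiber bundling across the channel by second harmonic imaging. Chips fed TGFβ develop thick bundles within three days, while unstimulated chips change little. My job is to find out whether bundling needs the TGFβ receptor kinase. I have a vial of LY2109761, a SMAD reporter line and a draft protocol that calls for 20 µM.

That dose could create the bundles I am trying to block. LY2109761 can suppress remodeling near 2 µM yet induce it through MEK–ERK at 20 µM, with SMAD silent and cells alive. I would wrongly call the receptor dispensable.

The window may differ on a chip, so I will titrate against bundling itself, using 0.25, 0.74, 2.2, 6.7 and 20 µM with matched DMSO, both with and without TGFβ. Bundling above vehicle in drug-only chips implicates the compound. I will keep the lowest dose that suppresses bundling and SMAD without raising phospho-ERK or killing cells.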